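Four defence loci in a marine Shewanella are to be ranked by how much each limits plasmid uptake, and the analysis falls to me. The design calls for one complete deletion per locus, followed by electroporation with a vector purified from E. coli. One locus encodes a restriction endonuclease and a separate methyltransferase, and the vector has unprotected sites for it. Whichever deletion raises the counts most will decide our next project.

My ranking assumes that each deletion removes one defence and leaves the rest alone. The restriction–modification deletion could break that assumption, because methyltransferases can repress methylation-dependent nucleases. If one were released here, I might put the strongest locus last.

I'll ask for an endonuclease-only deletion for that entry. Its score will be its transformants per microgram over the wild type's with E. coli vector, analysed on a log scale. Vector passed through the wild type should bring that ratio near one.

The complete deletion earns a place only after I've transformed it with equal doses of vector from itself, wild type and E. coli, each prepared independently. If they match, its score is probably usable. If only E. coli vector lags, I'll consider another restriction–modification system too. If wild-type vector falls well behind its own, I'll suspect a released nuclease and test for rescue by expressing the methyltransferase as the competent cells grow, against empty vector. In that case, the locus gets ranked by its endonuclease-only score.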